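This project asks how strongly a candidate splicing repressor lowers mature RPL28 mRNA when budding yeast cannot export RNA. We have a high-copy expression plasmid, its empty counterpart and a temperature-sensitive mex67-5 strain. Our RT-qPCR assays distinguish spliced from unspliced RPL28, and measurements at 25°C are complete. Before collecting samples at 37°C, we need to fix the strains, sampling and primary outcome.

The primary comparison will use mex67-5 rrp6Δ. In mex67-5 alone, the nuclear exosome can destroy retained mRNA even with empty vector, leaving little for the repressor to lower. Wild type and both single mutants will serve as controls, each carrying either plasmid.

Cultures will grow selectively at 25°C to early log phase. After baseline sampling, half will move to 37°C. An empty-vector pilot at 15, 30, 60 and 120 minutes will identify the earliest harvest at which old cytoplasmic mRNA has largely cleared and a severalfold drop remains measurable. Prolonged heat can deplete the transcript even without Rrp6.

Both RNA forms will be normalised separately to SCR1. The outcome is 1 − S(plasmid)/S(empty vector), where S is spliced RNA matched for strain, temperature and time. We will compare it with baseline repression.

Evidence for this design is limited and mixed across laboratories. We will therefore verify that deleting RRP6 raises the blocked control, that the repressor lowers it again, and that hybridisation shows nuclear retention. A control near the detection limit will be reported as uninformative.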